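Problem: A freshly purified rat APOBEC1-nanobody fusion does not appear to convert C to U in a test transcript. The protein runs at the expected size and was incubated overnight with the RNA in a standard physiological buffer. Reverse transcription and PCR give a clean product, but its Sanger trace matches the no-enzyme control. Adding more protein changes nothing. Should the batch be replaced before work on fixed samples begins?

A blank trace can come from perfectly good enzyme, because salt and cooling strongly inhibit this purified fusion. Even a successful overnight reaction edits only about a quarter of the molecules at a site, and Sanger sequencing misses anything below roughly 5–10%. Expect no visible editing at 75 mM NaCl or above, or at 25 °C. Retest the batch before replacing it.

1. Prepare 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, aiming for about 20 mM final NaCl.
2. Count the salt from every component as stock concentration × added volume / reaction volume. Protein in 300 mM NaCl brings 75 mM if it fills a quarter of the tube, so use concentrated stock.
3. Incubate about 1.2 µM enzyme with 0.1 µM of a roughly 300-nucleotide RNA for 16 hours at 37 °C.
4. Include a no-enzyme control and reactions at 20, 50, 75 and 150 mM NaCl. Other labs' results are mixed, and these limits rest on one construct and RNA, so check your own.
5. Reverse transcribe, amplify and sequence. Calculate T/(C+T) from sense-strand peak heights, especially at unpaired cytosines after A or U. Values near 25% mean success. If there is no signal, verify final salt and temperature before blaming protein or primers.
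6. In fixed samples, use the inhibition as a reversible off switch. Bind the fusion to the primary antibody and wash on ice in phosphate-buffered saline. Titrate around 1 µg/mL, since too much or too little reduces specificity.
7. Rinse twice in cold low-salt buffer, then incubate in it overnight at 37 °C.
8. Keep edit clusters shared by three replicates and subtract those in buffer-only controls. Confirm that known motifs or sites are enriched over a control lacking primary antibody.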